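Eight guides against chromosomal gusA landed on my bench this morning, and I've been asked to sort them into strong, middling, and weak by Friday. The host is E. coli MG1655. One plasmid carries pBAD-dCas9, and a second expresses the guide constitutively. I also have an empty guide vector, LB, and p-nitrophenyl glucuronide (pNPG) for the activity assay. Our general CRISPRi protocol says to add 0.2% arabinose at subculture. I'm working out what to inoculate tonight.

That protocol doesn't suit a sugar-sensitive target. So much arabinose would lower GusA even with the empty vector, probably via catabolite repression, and squeeze my three categories together. Zero arabinose should be my starting condition, since uninduced pBAD can make enough dCas9 for around 100-fold repression. That expectation applies to a single plasmid in BL21(DE3), though, so my two-plasmid strain needs its own check.

Tonight I'll start the empty vector and three likely strong guides. Tomorrow they go 1:50 into LB with both antibiotics and 1 mM pNPG for three hours at 37°C, with one additional empty-vector tube lacking pNPG. I'll wash the cells, note OD600, open them with SDS and chloroform, and measure initial A405 slopes with fresh substrate. Dividing the induced empty vector's slope per OD by each guide's gives knockdown.

If pNPG boosts the control about 100-fold and good guides undo most of it, I'll sort all eight without sugar. If they're all feeble, I'll raise arabinose from trace levels, rejecting any dose that lowers the control.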